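How far can you trust a number measured on something else? Gene delivery vectors with a baboon retroviral coat have two reported receptors. Doses set on ordinary cells mostly reflect the better one, so they greatly overpredict delivery to human cells carrying only the other.

Likewise, a dose of the respiration blocker BAY 87-2243 that suffices in human cancer cells leaves mouse melanoma cells still respiring, possibly because its binding site differs. Both numbers conceal a property of their source.

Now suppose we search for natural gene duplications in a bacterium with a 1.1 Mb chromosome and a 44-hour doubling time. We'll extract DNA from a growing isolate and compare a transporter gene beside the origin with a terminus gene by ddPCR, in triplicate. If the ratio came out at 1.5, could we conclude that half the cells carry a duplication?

That inference treats chromosome copying as brief, an expectation imported from other species, and imported rates pull predictions toward their source. Fork speed is our borrowed dose. Here replication is probably slow, leaving origin genes in surplus for much of each generation, so we could announce a duplication that doesn't exist.

Despite such slow growth, one copy can read 1.3–1.7. Recount against a single-copy gene within 10 kb, and measure both ratios in a known single-copy wild type at the same growth stage. A reproducible excess over that neighbor baseline would justify sequencing, as would a raised neighbor/terminus ratio unique to the isolate, since a duplication might include both genes.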